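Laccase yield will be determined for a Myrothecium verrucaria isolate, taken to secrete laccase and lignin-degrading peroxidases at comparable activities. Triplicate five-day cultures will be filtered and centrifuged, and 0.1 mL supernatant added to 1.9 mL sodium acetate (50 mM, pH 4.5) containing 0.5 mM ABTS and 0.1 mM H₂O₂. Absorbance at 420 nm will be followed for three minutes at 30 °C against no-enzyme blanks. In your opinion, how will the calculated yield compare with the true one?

The result depends on which enzymes can oxidise ABTS in this mixture. Laccase uses dissolved oxygen and needs no peroxide. Adding 0.1 mM H₂O₂ supplies the co-substrate for the peroxidases, which produce the same ABTS radical that you read at 420 nm. Filtration and centrifugation leave these soluble enzymes in the supernatant, and a no-enzyme blank cannot correct for them.

For this to be negligible, the peroxidases would have to contribute only a few percent of the rate, whereas you expect comparable activities. Lignin peroxidase and versatile peroxidase can oxidise ABTS directly under acidic conditions. Manganese peroxidase may contribute less without added Mn²⁺ and a good chelator, although some manganese could carry over from the medium. Peroxide supply offers little protection: 0.1 mM can generate about 0.2 mM radical, equivalent to an absorbance of roughly 7 in a 1 cm cell, so it will not run out during a usable measurement. The trace could look perfectly linear while reporting both activities.

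Peroxide might also inhibit laccase and offset the extra signal. However, it would have to remove most of the laccase activity to cancel a comparable peroxidase contribution, which is unlikely at this concentration over three minutes.

Your calculated yield will therefore be too high, roughly twofold if the two activities are similar towards ABTS at pH 4.5, because you will be measuring laccase plus peroxidase. Leave out the H₂O₂ and briefly preincubate the supernatant with catalase to remove any peroxide made by the culture. Calculate laccase activity from that initial rate, using an extinction coefficient of 36,000 M⁻¹ cm⁻¹. If you also want an estimate of peroxidase activity, run a parallel reaction with H₂O₂ and no catalase, then subtract the peroxide-free rate.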